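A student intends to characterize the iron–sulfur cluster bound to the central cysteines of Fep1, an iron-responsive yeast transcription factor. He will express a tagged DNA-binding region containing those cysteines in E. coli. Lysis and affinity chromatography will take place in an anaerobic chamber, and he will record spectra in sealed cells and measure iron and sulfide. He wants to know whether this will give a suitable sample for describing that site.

Question 1. When can an anaerobic chamber be the wrong place to purify an iron–sulfur protein?

It is a poor choice when the protein is lost there but keeps its original cluster type in air. His-tagged mouse ISCA1 can precipitate anaerobically, yet an aerobic preparation carries a transferable [2Fe–2S] cluster. Experience with ISCA1 loading and transfer is mixed across labs, so anyone using it should test both.

Question 2. Which fact decides this student's case?

His target is the cluster on Fep1's central cysteines. Air moves some of that cluster to other cysteines while the protein remains loaded. An aerobic sample could therefore give reassuring iron and sulfide values while containing a mixture of sites, and no gain in yield would make up for that.

Question 3. How should he proceed?

He should deoxygenate his buffers and resin, then lyse, bind, wash and elute inside the chamber. He should seal the sample cells before removing them and examine the spectra before judging yield. His anaerobic plan is right, and he should carry it out.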